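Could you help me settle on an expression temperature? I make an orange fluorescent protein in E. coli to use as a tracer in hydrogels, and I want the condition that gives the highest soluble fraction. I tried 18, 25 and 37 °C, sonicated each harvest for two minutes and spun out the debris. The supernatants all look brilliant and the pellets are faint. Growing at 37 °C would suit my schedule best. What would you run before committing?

I would repeat the comparison with detergent lysis alone. Your protein could be glowing inside aggregates that the probe breaks up and leaves floating, which would conceal any temperature effect.

Grow replicates at each temperature, with mEGFP and empty-vector controls, keeping maturation time and freezing history consistent. Suspend each gram of wet cells in 4 mL of B-PER and rock for 15 minutes at room temperature. Keep an aliquot, then centrifuge the remainder for 10 minutes at over 20,000 × g. Make the pellet up to the supernatant's volume with B-PER.

Read both within the linear range, subtract background, and choose the temperature with the highest supernatant/(supernatant + pellet), treating differences within replicate scatter as ties. The fractions should add up to about the unspun signal. Confirm that mEGFP extracts well at every temperature, since unlysed cells mimic insolubility, and use SDS-PAGE to reveal nonfluorescent protein.

This is working knowledge without a published comparison, and other groups report varying outcomes. Sonicate a portion of each culture too, and see whether it changes your answer.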